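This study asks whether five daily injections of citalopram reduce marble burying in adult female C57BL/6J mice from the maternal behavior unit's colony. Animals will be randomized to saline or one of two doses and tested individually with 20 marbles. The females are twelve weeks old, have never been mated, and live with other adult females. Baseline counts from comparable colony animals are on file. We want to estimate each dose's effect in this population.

A decrease in burying becomes unmeasurable when lactating dams are tested with their pups, because they then cover only about one marble even without treatment. These females have never been mated and have no litters. The standard design therefore applies, and the counts on file are a suitable basis for planning.

1. We will take the SD from those counts and specify the smallest decrease of interest. About 16 × (SD / decrease)² mice per group gives 80% power for one comparison, and we will increase this to allow for two.
2. Treatments will be balanced across home cages and testing days. Doses will come from information on nonlactating females, with the final injection given 30 minutes before testing.
3. Each mouse will acclimate for 30 minutes in a cage containing 5 cm of sawdust and then receive 20 marbles for 20 minutes.
4. An observer unaware of treatment will count marbles that are at least two-thirds covered. This count is the primary outcome.
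5. We will plot individual counts and compare the saline group with colony records as routine quality control. Nonlactating mice often bury around half the marbles, which leaves ample room for a decrease.
6. We will fit a linear model with treatment and home cage as factors and compare each dose with saline using Dunnett's procedure. If residuals are clearly unsuitable, we will use permutation tests within cages with a Holm correction.
7. Rotarod performance and activity will be compared with saline values. Reduced burying accompanied by impaired movement will be flagged as possible sedation.
8. We will report mean differences, 95% confidence intervals, and all exclusions.

The conclusions will apply to nulliparous females at the doses tested. A narrow interval around zero will be read as evidence that the dose has little effect in these animals.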